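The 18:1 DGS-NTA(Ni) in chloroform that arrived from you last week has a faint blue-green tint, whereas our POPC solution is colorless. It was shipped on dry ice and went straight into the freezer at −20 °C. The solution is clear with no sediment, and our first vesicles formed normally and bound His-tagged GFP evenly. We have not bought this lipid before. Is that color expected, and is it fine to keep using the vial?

Yes, that color is expected, and it is fine to keep using the vial. The chelated nickel(II) in the headgroup gives DGS-NTA(Ni) a pale blue-green tint, whereas POPC has no metal and is colorless. A clear solution, normal vesicles and even His-GFP binding are just what you want to see, so no further testing is needed.

Keep it at −20 °C in glass with a PTFE-lined cap, ideally under argon or nitrogen, because the oleoyl chains slowly oxidize. Let the vial reach room temperature before opening to avoid condensation, and dispense with a glass syringe, since chloroform leaches material from plastics. If you will open it often, divide it among a few small glass vials and mark the liquid levels so you can spot evaporation, which raises the concentration.

When you move on to other proteins, keep EDTA and DTT out of the binding buffer and imidazole low, as these interfere with the nickel or compete with the tag. Your His-GFP makes a handy positive control if a new protein binds poorly.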